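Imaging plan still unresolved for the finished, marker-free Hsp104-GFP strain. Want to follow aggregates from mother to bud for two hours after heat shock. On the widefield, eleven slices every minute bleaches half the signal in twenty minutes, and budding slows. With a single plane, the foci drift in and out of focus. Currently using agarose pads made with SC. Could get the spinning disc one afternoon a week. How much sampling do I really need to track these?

Probably five to seven slices, 0.7 µm apart, every three minutes. That's about a fifth of my current exposure and should be enough to score inheritance.

- I'll start on the widefield with 2×2 binning, half the intensity, 50 to 100 ms exposures and brightfield focusing, then track on maximum projections.
- Catching actual neck crossings needs stacks every 5 to 10 seconds, so I'll save the spinning disc for bursts of a few minutes.
- Sealed pads made with SC lacking riboflavin and folic acid should lower the background.
- Heat shock itself delays budding, so I'll compare against a field imaged only at the start and end.

If budding still lags or bleaching exceeds about 20%, I'll drop to every five minutes, then try the spinning disc.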